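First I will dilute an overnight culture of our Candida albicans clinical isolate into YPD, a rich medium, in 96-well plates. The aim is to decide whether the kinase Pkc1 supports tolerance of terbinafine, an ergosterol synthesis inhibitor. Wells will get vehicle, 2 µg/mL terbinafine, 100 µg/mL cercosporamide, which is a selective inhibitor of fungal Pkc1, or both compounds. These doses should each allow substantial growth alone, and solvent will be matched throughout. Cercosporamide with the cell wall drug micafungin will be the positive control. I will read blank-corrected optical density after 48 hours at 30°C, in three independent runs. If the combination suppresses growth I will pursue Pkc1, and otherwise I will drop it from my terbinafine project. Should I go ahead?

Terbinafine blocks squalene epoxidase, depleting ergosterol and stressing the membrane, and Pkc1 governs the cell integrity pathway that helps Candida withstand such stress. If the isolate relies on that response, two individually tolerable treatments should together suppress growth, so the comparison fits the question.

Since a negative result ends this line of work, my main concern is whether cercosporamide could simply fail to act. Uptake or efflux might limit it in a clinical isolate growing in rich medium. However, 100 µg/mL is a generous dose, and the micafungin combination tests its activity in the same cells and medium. Does success with one partner drug carry over to another? The control changes the partner, so it leaves that untested, and I see nothing in the stated conditions from which to infer a clash. One has, however, been found experimentally. With terbinafine, cercosporamide can show no enhancement although Pkc1 matters and the micafungin wells respond properly. The cause is unsettled and the direct evidence is narrow, but this is exactly the outcome that would end your project by mistake. Better growth on adding cercosporamide to an inhibitory terbinafine dose would be a sign of antagonism.

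I would not run it as planned. Use staurosporine, which does tend to sensitize cells to terbinafine, and look for a fall in the terbinafine concentration needed to cut growth by 80%. Check beforehand that your dose, starting near 37.5 ng/mL, preserves about 90% of growth alone. Staurosporine is unselective, so firm attribution to Pkc1 will need a genetic test. I am fairly confident that this gives a safer basis for your decision.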